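On the underside of a cell from a blood vessel's lining, a protein called DLC1 can stop the molecular switch Rho from turning on. Burst the cell and measure all its active Rho, however, and DLC1 seems to do nothing. The rest of the cell drowns out that thin layer.

Yeast researchers face the reverse embarrassment. Their catalogue of short-lived RNAs shows, on average, a slight thinning of DNA packaging where the transcripts end. That trait belongs mostly to a few entries, perhaps misclassified ones. Whether a local effect vanishes or gets credited to everyone, the trouble starts with mixing unlike parts.

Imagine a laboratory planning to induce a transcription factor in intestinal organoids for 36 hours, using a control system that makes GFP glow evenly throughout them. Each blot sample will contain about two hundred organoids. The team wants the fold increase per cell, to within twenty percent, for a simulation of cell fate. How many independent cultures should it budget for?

Every one of those samples is a mixture, and repetition only makes a mixture's average more precise. If the factor builds up in scattered cells, they will be swamped like the vessel cell's underside, and their diluted signal assigned to all, as in the catalogue. The simulation would then run on a level too low for responders and too high for everyone else.

An even glow doesn't exclude this. In fruit flies, a system that expresses GFP everywhere can produce detectable amounts of another protein in a mere minority of cells, though how often this occurs is unknown. The first cultures should therefore go to staining the factor itself, with and without the 36-hour induction, using a nuclear dye to count every cell. If all brighten together, ordinary blot variation sets the replicate number. If only some do, divide the blot's increase above baseline by that fraction to estimate their increase, assuming otherwise similar, unchanged neighbours. Then resample across cultures, carrying the uncertainty in both fraction and blot, and budget enough to bring that estimate within twenty percent.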